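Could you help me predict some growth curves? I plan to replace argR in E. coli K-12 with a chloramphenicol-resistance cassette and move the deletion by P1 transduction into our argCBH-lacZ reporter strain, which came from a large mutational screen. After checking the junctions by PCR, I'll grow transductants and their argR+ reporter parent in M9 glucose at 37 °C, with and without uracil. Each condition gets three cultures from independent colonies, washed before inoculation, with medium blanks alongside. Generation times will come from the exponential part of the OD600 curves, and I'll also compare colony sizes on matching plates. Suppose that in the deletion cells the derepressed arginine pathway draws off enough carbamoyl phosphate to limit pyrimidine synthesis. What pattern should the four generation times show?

Your hypothesis turns on a shared intermediate. Without ArgR, abundant ornithine transcarbamylase pulls carbamoyl phosphate towards arginine. Uracil enters by salvage, downstream of that competition, so it should relieve the shortage.

My main concern would be a pyrimidine weakness already in the reporter strain. It came from a screen, and K-12 lines such as MG1655 and W3110 carry rph-1, which lowers pyrE expression and costs roughly 10 to 15% in minimal-medium growth rate. However, your parent shares that background and is tested with uracil too, so the weakness would show up there. A background defect could magnify the deletion's effect, but it could only create the difference if transduction changed it. P1 carries about two minutes of chromosome, and argR lies well beyond that distance from pyrE, carAB and argCBH.

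I also considered whether the additions and handling could mimic rescue. Uracil does not absorb at 600 nm and adds little nutritionally beside the glucose and ammonium. It does repress carAB, but it also removes most of the pyrimidine demand for carbamoyl phosphate. Washing removes carried-over nutrients, transduction citrate and chloramphenicol, and internal pools dilute within a few doublings. With the antibiotic left out of the growth media, the cassette should cost little, and equally with or without uracil.

Expect the deletion strain without uracil to have clearly the longest generation time. With uracil, it should return to or near the parent's value, perhaps with a small residual cost from overproducing arginine enzymes. The parent should grow at similar rates in both media, roughly an hour per doubling, with a modest gain from uracil if it carries rph-1. The telling result is that uracil helps the deletion much more than it helps the parent. The plates should agree, with small deletion colonies that approach parental size on uracil.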